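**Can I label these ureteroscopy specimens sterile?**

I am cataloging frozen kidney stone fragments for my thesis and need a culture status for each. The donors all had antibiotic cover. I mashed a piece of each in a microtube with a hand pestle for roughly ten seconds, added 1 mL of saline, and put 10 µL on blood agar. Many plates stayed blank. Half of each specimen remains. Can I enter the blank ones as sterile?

**Best answer**

Bead-beat the remaining material and plate it again first. Use a reinforced tube, metal beads and 1 mL of sterile buffer for one 15-second run near 8,000 rpm. You plate just 1% of the sample, so a lightly colonized stone can look negative when a pestle leaves its organisms embedded. A short run appears to improve release more than it harms survival. The benefit's size is uncertain, so regrind a matched portion alongside it and include blanks. Record plates that stay empty as "below 100 CFU/mL," since they cannot prove sterility.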